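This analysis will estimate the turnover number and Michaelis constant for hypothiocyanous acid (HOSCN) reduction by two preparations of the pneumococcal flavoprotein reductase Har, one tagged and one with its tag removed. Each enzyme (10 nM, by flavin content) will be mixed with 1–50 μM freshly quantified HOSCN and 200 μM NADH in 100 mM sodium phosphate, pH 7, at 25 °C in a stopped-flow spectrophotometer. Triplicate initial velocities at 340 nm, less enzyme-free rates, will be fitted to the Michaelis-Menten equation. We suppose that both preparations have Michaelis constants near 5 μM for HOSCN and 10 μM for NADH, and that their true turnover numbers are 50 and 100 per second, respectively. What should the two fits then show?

The fits should show similar Michaelis constants for HOSCN and a twofold difference in maximum velocity, near 0.5 and 1.0 μM/s. Insufficient NADH would lower both estimates, but 200 μM is twenty times its Michaelis constant, giving 200/210, or about 95%, of the saturated rate. Little NADH is consumed during the initial velocity measurement. The roughly 5% shortfall is comparable to ordinary experimental error and is shared by both preparations, so their ratio is unaffected. The straightforward reading therefore holds. We expect fitted turnover numbers of about 48 per second for tagged Har and 95 per second after tag removal, with both Michaelis constants near 5 μM.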